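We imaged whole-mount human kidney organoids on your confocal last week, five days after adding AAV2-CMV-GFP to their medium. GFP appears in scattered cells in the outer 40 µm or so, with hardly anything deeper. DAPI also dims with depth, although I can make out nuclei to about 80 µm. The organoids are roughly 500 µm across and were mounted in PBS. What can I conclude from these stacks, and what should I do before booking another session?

You can conclude that some cells near the surface express GFP, provided the signal exceeds that of an untransduced control. You cannot conclude that the core is negative, because you are seeing only 80 µm into tissue whose centre is 250 µm down.

My bet is that transduction really is low, and that the capsid is a large part of it. AAV2 labels kidney organoids weakly, whereas AAV6 in the medium can label them much more widely. AAV2 also binds heparan sulfate, which can limit penetration, but that would not explain why even your surface labelling is scattered. Seeing nuclei without GFP between 40 and 80 µm suggests a gradient too, but weak GFP could fade from view before bright DAPI does. Uncleared tissue in PBS scatters enough light to explain the DAPI dimming.

Before booking again, I would do the following:

1. Check your existing stacks in side view. Compare the flank and centre of the organoid within one optical plane. A bright rim around a negative interior with clear nuclei supports a real gradient, although light reaching the rim crosses less tissue.
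2. If you want broad labelling, compare AAV6 with AAV2 on intact organoids, using the same cassette at 100,000 vg per cell. Count a dissociated sibling to set the dose, and read at 72 hours. Check the cores as below, since a bright surface can hide an unlabelled interior.
3. Cryosection three to five organoids, which is the most decisive test of depth. Fix in 4% paraformaldehyde for about an hour, leave in 30% sucrose overnight, and cut at 10 to 20 µm through the middle.
4. Stain with anti-GFP in a far-red channel, plus DAPI, alongside untransduced organoids. This detects weak expression and avoids green autofluorescence. Add LTL and podocalyxin in spare channels or on adjacent sections to identify the cells.
5. If you need the 3D distribution, clear intact organoids instead. Fructose and glycerol clearing is simple and preserves GFP. Ethyl cinnamate clears more strongly but needs GFP immunostaining. Allow two to three days per antibody, and mount with a 0.5 mm or thicker spacer.

For cleared samples, book an objective with at least 0.5 mm working distance and immersion suited to the mountant, and check that DAPI is visible throughout.

If central sections show healthy nuclei but GFP only at the rim even with AAV6, work on delivery by transducing smaller organoids, dissociating and reaggregating progenitors with the vector, or microinjecting.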